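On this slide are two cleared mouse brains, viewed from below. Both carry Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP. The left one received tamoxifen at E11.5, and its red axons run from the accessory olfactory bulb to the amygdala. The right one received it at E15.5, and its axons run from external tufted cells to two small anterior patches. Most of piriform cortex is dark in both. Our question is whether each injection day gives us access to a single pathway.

Before answering, ask whether this reporter could have lit up piriform cortex at all. It barely labels main bulb mitral axons, so these pictures could look much the same whether or not mitral cells were tagged. A hundred more brains would share that weakness.

You test this by injecting at E12.5, when a nuclear Cre reporter shows mitral tagging at its height. If the axons are missing even then, you cannot interpret their absence on other days. Then you repeat both original injections with ROSA26-TRE-mGFP, changing neither drivers nor dose. Follow any newly visible fibers back to labeled bulb neurons, and make sure they don't belong to cells living in the target.

Expect different answers for our two brains. On the left, main bulb projections join the accessory ones, because the early population was mixed all along. On the right, the same two patches appear, so that restriction deserves your trust. These particular biases are known from one driver system only, so run both checks on your own lines.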